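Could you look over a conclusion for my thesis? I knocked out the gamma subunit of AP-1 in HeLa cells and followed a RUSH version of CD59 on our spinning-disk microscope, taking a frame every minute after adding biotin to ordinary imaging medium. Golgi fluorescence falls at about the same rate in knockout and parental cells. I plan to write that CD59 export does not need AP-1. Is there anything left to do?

Yes, because AP-1 knockouts can empty the Golgi at normal speed through microtubule-dependent, apparently unsorted tubules. Repeat both lines with and without 10 µM nocodazole, starting four hours before biotin and keeping it present. Confirm that parental cells still export. Fit each decline from its peak and divide the knockout time constant by the parental one. A larger ratio in nocodazole suggests a bypass was hiding the defect. With microtubules intact, also co-release VSVG and look for shared tubules. For now, write only that bulk exit speed is preserved.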